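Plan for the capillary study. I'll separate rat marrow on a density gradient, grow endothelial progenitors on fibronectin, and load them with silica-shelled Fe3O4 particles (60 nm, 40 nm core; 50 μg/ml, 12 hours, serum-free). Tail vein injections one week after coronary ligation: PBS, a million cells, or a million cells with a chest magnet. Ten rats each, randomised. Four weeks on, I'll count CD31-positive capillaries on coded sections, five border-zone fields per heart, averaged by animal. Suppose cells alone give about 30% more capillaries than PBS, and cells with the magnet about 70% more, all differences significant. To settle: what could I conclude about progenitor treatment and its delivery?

A progenitor in this protocol spends twelve hours without serum while taking particles into its endosomes. It probably slows its cycling, and the iron could impair its migration or angiogenic activity. However, the silica shell limits iron release, and this moderate exposure is unlikely to disable it. Both cell groups undergo the same loading, so any alteration could change the benefit over PBS but would not itself create the gap between 30% and 70%.

The cell is then detached, waits in suspension and travels to the lungs, where many of its companions lodge. Survivors pass through a week-old infarct, and only here do the groups meaningfully diverge, as the magnet can slow loaded cells and help them adhere. The field might also act directly on the heart, but it would have to raise capillary counts by about 31% over cells alone, which is implausible compared with its pull on iron-loaded cells.

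Over four weeks, most retained cells probably release growth factors and then die or leave. CD31 marks host and donor endothelium alike, so the count records their lasting effect without requiring that they remain progenitors, or remain at all.

The result would support the conclusion that particle-loaded progenitors increase border-zone capillary density and that magnetic guidance enhances this benefit, most likely through better delivery. Retention itself is inferred, and the counts do not establish that donor cells became vessels or that cardiac function improved.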